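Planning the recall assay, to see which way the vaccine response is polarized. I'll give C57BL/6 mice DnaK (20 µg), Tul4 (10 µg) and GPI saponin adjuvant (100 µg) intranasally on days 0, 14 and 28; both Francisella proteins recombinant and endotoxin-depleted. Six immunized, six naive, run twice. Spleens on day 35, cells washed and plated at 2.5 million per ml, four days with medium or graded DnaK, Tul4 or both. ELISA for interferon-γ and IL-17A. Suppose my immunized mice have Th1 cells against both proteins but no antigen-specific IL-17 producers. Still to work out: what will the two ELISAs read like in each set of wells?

I start with what is actually in the wells: washed spleen cells, including antigen-presenting cells and any primed T cells, plus protein. Four days is ample for Th1 cells to recognize processed DnaK or Tul4 and release interferon-γ.

Could the saponin make these cells secrete cytokines regardless of antigen? The naive mice never receive it, so they wouldn't reveal that. But the last dose was intranasal and a week earlier, the cells are washed, and I am adding no adjuvant to the cultures. To mislead me, lingering activation would have to rival a recall response, and it should then also show in the immunized medium-only wells. I expect a slightly raised background at most.

I also wonder about the proteins themselves. Tul4 can stimulate TLR2 if the recombinant form is lipidated, which endotoxin depletion wouldn't prevent, and DnaK preparations can activate antigen-presenting cells. That could draw some interferon-γ from NK cells or IL-17A from γδ T cells. However, substantial innate IL-17A needs ample IL-1 and IL-23 acting on a small splenic population, so I expect little. The naive cells given the same proteins will measure that contribution.

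So I expect the immunized cells to give clear, dose-dependent interferon-γ with DnaK alone and with Tul4 alone, far above their medium wells. Both proteins together should give at least about as much as the stronger one, probably more, though not necessarily the sum. Naive cells should give little or no interferon-γ under any condition, as should medium-only wells from either group. IL-17A should sit at or near background throughout, with any trace at high protein doses similar in immunized and naive cultures. I would read that as a Th1-polarized splenic response to both proteins, with no detectable Th17 recall.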